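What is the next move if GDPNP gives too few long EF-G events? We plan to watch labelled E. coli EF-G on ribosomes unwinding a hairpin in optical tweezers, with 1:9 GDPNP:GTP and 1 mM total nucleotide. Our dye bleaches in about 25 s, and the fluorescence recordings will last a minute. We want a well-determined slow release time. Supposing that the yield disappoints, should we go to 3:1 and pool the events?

Pooling treats the proportion of an inhibitor as something that changes only how many molecules get caught. That fails if a caught molecule can trade its inhibitor for substrate while staying in place. The more inhibitor there is, the more often the trade merely installs a fresh one, and the longer the molecule waits.

Your move to 3:1 would favour GDPNP in every such trade. The pooled lifetime would describe neither mixture, and your dye would hide much of the discrepancy. Observed rates are the sum of release and bleaching rates, so a 25 s bleaching lifetime makes a 17 s dwell look like 10 s.

Ribosome-bound EF-G does stall several times longer at high analog ratios, as well as more often. The probable reason is that it escapes by slowly exchanging GDPNP for GTP, although this is inferred from kinetics.

Try a titration next. Keep the total at 1 mM and run 1:9, 1:2, 3:1 and GTP alone. Dim the excitation until bleaching takes about three minutes, or correct for it, and record for several minutes, treating truncated events as censored. Fit the slow lifetime and fraction separately for each mixture. A climbing lifetime argues against an intrinsic release time. Then collect your main data at whichever ratio yields the most complete long events per recording, and quote that ratio with the result.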